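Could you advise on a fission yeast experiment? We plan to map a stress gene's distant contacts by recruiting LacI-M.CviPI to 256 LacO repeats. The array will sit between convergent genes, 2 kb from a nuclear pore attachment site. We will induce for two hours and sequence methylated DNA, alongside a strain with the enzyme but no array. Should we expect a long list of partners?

Most people would worry about stray methylation by free enzyme, but your array-free strain accounts for that.

I would look instead at how near your recorder is to a fixed point. Something that marks only what it touches has to travel to collect encounters, and a short tether probably keeps it from many. With the pore holding your array on just 2 kb of chromatin, I suspect a short list, which could make the gene seem isolated.

In budding yeast, arrays within about 3 kb of a pore site find several-fold to over tenfold fewer distant contacts than those 6–9 kb away, although local signal holds up. This is untested in your species, so build a second strain with the array 7–9 kb from the nearest attachment site, checking both directions, and run the two together. If placement is limiting, the second should gain distant partners while local contacts stay similar.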